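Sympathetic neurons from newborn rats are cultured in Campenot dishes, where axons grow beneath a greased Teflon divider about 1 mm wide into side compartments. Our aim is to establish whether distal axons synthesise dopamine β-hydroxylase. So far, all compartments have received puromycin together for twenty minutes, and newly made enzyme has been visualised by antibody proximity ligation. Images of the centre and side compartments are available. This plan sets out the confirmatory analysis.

Existing images will be described as showing newly synthesised enzyme in axons, of undetermined origin. The divider separates media, but cargo still travels inside axons. A speed of roughly 0.8 µm/s, attainable by fast transport, would clear it during the pulse.

The confirmatory design will rest on where puromycin is applied. Each independent culture will supply dishes labelled in the side compartments only (A), in the centre only (S), and in the sides after local anisomycin pretreatment (B). Treated compartments will have the lower fluid level, and all dishes will be fixed directly after equal pulses.

We will check spread in both directions. Labelled cell bodies in an A dish will exclude it. In S dishes, labelled cell bodies will verify the pulse, and distal puncta will quantify crossover. Evidence for such crossover is sparse and comes from microfluidic devices, so its size here must be measured.

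The endpoint is puncta per tubulin-positive area at fixed distances beyond the divider. We will infer local synthesis if A exceeds B, with greater confidence if it also exceeds S. A large (S − B)/(A − B) will prompt a repeat with briefer labelling.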